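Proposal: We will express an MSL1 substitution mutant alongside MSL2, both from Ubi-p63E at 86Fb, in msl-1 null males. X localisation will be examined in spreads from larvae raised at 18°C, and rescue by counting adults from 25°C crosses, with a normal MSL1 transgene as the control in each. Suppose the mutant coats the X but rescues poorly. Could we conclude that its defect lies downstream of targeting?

Review: One might ask whether endogenous MSL1 carries the mutant to the chromosome, but the null background answers that. My difficulty is that success would be observed under one condition and failure under another. Such a contrast separates two functions only if the protein is equally available in both, since abundance can make up for poor activity.

You cannot assume equal availability here. In females, this promoter and site yield more MSL1 and MSL2 at 18°C than at 25°C, an unexplained reversal of the GAL4/UAS pattern. Your males may behave similarly, and extra MSL2 can partly compensate for defective MSL1. A simple targeting mutant might therefore coat the X in the cool vials, miss it in the warm ones, and be misclassified.

Before drawing that conclusion, score rescue at 18°C and, if larvae survive, prepare spreads at 25°C, keeping copy numbers matched to the controls. Blot male larval glands from both temperatures for both proteins, beside wild-type males and a twofold dilution series. Claim a downstream defect only if normal localisation and poor rescue occur together at one rearing temperature.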